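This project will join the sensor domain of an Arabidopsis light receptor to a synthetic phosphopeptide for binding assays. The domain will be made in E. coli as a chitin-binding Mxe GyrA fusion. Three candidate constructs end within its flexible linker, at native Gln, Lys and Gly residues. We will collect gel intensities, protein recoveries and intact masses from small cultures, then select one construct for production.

Constructs will be ranked by ligated product per liter of culture. Ranking by ease of cleavage would overlook hydrolysis within the cells, which can consume almost half of a Gln or Lys fusion at 25–37 °C. Gly is designated the lead despite its low standing in cleavage tables, because it tends to survive expression and still thiolyze in useful amounts. Support for this is limited and inconsistent across laboratories, so the following measurements may overrule it.

1. After six hours at 25 °C, we will run thiol-free gels and divide each band's intensity by its molecular mass. Loss will be calculated as free intein / (free intein + fusion), and should be about a tenth or less for Gly.
2. Fusion bound without thiols will receive 200 mM MESNA in strongly buffered HEPES, pH 7.4, for at least 12 hours at room temperature. We will record recovery, residual fusion on the beads and the +124 Da adduct.
3. Ligations will use matched concentrations near 1 mM, since ready cleavage does not guarantee good ligation.

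The runner-up will serve as backup, and the product's light response will be verified before binding assays begin.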